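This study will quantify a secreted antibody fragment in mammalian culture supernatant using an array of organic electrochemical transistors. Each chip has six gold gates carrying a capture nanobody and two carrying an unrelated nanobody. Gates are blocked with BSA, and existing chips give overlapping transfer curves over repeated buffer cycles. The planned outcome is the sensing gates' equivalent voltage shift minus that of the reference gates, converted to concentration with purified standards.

**Gate preparation.** Every gate will spend the night at 4 °C in 10 nM lysozyme in 1× PBS. Passing contact with proteins can move a reference gate's potential despite BSA blocking. The transistor reports this just as it reports binding, so subtraction could create or conceal signal. Overlapping buffer curves do not test for it.

**Acquisition.** After a PBS rinse and 15 minutes in room-temperature blank buffer, gates will be rinsed and baselined in 0.001× PBS. Each 15-minute sample exposure, at physiological ionic strength, will end with the same rinse and readout.

**Acceptance.** Because the treatment may not transfer to every surface, spare references, with and without conditioning, will receive all standards and supernatant from nonproducing cells. Subtraction will proceed only if conditioned references remain within blank variability and sensing gates respond to the fragment but not to unrelated proteins. If lysozyme interferes, other dilute protein blockers will be screened.

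**Reporting.** Unsubtracted shifts will accompany every result, since complex samples may still move references. Detection will require a shift three standard deviations past the protein-exposed reference mean, in the direction of binding.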